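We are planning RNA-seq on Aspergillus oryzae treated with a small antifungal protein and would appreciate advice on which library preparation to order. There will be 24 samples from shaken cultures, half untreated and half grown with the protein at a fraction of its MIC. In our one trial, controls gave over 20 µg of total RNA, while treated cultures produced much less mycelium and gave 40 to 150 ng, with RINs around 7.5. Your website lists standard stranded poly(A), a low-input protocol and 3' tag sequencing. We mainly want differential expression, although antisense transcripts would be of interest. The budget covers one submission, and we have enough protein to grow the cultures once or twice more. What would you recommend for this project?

I would order low-input, stranded poly(A) libraries for all 24 samples, but first fix the dose. A yield over a hundredfold lower suggests severe inhibition, so you could end up comparing germlings with mature mycelium. Added at inoculation, an antifungal protein can nearly stop growth in shaken flasks at a small fraction of its static microplate MIC. Decide too whether you want the acute response or growth under continuous exposure, since the same genes can move in opposite directions. For the acute response:

1. Use one growth round as a small pilot. Grow untreated mycelium for about 16 hours, split it, and add two or three protein concentrations. Harvest at 30 to 120 minutes, and choose a dose that slows growth only modestly in flasks left running.
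2. Grow the final cultures that way, with at least four biological replicates per condition and time point, and matched buffer controls.
3. If every sample then gives about 500 ng or more, switch to standard stranded poly(A), with 20 to 30 million read pairs each. This serves both differential expression and polyadenylated antisense transcripts.

For continuous exposure, use the pilot to titrate under your final flask conditions, since the shift for your protein is unknown. Try twofold steps from MIC/16 to about MIC/1,000, which takes little protein, and choose by biomass. If yields stay low, keep the low-input option, harvest controls at a matching developmental stage, and use equal input throughout, such as 25 ng. Confirm strandedness before ordering, as some low-input protocols lose it. The 3' tag option is cheaper for gene counts but poorer for antisense work.

Your RINs are adequate. Treat with DNase and quantify by fluorescence before submitting.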